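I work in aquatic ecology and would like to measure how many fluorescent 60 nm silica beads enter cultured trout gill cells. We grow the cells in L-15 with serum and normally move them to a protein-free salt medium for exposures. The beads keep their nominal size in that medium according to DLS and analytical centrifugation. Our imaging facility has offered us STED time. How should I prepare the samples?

The usual approach is to trust suspension sizing and dose without protein, but that overlooks what happens on membranes. There, silica can form clusters micrometres across that swamp STED detectors and cannot be segmented into beads.

Keep 10% fetal bovine serum in your L-15 during exposure, adding fresh beads at around 9 × 10¹⁰ per mL. This advice rests on lung cells, so examine a trial coverslip of gill cells for isolated spots, and dose lower if large clusters persist. The counts may understate uptake in your salt medium.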